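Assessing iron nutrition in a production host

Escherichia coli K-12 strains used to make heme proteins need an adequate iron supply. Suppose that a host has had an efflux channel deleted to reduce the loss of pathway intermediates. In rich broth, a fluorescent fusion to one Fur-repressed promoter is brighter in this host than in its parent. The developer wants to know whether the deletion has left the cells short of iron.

A Fur-repressed promoter can also answer to other regulators. In efflux-deficient Vibrio cholerae, for example, CpxR raises hutA while other Fur targets stay unchanged. Adding iron silences Cpx too, so rescue cannot distinguish stress from starvation.

That wiring may differ in E. coli, so first establish what else controls your promoter. Then measure several Fur targets from separate operons in host and parent, with and without the candidate regulator, such as CpxR. A coordinated rise that survives its deletion supports iron shortage. A lone rise that disappears implicates the other regulator.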